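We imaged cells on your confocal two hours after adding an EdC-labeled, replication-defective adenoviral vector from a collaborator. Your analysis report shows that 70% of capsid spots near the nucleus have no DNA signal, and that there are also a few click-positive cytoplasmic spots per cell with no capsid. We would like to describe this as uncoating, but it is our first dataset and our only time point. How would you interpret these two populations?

Both populations are compatible with uncoating. The capsid-free DNA is the better evidence, provided the vector is well labeled, and I wouldn't report 70% as an uncoating efficiency.

1. The DNA-negative capsids could have released their genomes or still be closed, since copper click reagents reach DNA poorly inside intact capsids. They may also have been empty or weakly labeled from the start. Ask which cells produced the vector, because EdC can label adenoviral DNA very poorly in the E1-complementing lines HEK293 and HER911. Your 30% positive capsids suggest some incorporation, if they exceed background.

2. The capsid-free spots are plausibly released genomes, as some incoming adenoviral DNA ends up in the cytoplasm. They could also be click background or genomes with capsid remnants too faint to detect.

First, check the existing stacks for capsid-free click spots inside nuclei, which would support genome delivery. Then stain intact and heat-opened vector on glass, alongside unlabeled vector, to estimate how many particles carry detectable DNA. If few do even after opening, request a batch labeled with vinyl-deoxyuridine (VdU), which both lines incorporate. Detect it with the intercalating acridine orange tetrazine AO-6MT, as ordinary tetrazine dyes work poorly.

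Next time, include uninfected and unlabeled-vector controls to measure background. I'd also bind the vector in the cold, wash, warm and fix at 0, 30, 60, 120 and 240 minutes. With EdC, uncoating should give an early rise in click-positive capsids, followed by a decline as free genomes accumulate. AO-6MT also stains closed capsids, so with VdU, score separation of DNA from capsid.

Once labeling is confirmed, you could write: "At two hours, 70% of perinuclear capsid puncta lacked detectable EdC signal, and occasional cytoplasmic click-positive puncta lacked detectable capsid. This pattern is consistent with, but does not establish, genome release."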